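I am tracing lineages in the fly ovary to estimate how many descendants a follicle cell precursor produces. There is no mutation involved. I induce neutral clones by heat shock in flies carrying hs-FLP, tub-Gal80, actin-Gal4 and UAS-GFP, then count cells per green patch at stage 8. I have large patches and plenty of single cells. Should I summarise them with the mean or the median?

Recount using a marker independent of Gal4, or restrict your question to chambers before stage 6. From then on, cells retaining Gal80 can turn green, probably because actin-Gal4 overwhelms it, so your singletons may not be clones. Size cannot distinguish leaks from late clones, and either average could mislead. The evidence is anecdotal, so check matched flies lacking FLP.

Loss of ubiquitin-driven RFP works at stage 8, but dissection damage also erases markers. Use needles gently, pipette only after fixation, look for twin spots, and check those controls for false patches.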